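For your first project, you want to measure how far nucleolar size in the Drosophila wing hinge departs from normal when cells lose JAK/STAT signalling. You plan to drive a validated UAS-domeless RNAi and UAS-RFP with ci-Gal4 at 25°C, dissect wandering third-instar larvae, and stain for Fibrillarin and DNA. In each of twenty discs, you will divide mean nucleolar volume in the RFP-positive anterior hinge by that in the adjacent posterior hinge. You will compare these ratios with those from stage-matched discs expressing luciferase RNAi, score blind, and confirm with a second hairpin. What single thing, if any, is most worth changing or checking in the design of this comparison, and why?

The measured quantity is the volume of Fibrillarin staining in anterior cells divided by that in posterior cells. It reports the anterior departure from normal only if the posterior cells remain normal. Smaller anterior nucleoli and larger posterior ones both lower the ratio, while equal shrinkage on both sides leaves it unchanged.

Several alternative explanations are already covered. Natural differences between compartments, and the burden of Gal4, RFP and hairpin expression, appear in the luciferase discs. The second hairpin addresses off-target effects, blind scoring limits selection bias, and stage matching limits developmental differences. Staining variation between discs largely cancels because both regions share the same preparation.

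The posterior reference is less secure. Although ci-Gal4 confines the hairpin to the anterior, it does not confine the consequences. JAK/STAT signalling supports hinge growth, and the knockdown acts across an entire compartment for much of development. Wing disc compartments coordinate their growth, so slowing one can reduce growth and proliferation in the other, while stressed or dying cells can also stimulate their neighbours. Nucleolar size tracks ribosome production and could follow either response. For example, a 30% anterior reduction accompanied by a 20% posterior reduction would appear as a change of only 12.5%. The second hairpin would reproduce that distortion, and comparison with luciferase ratios would not expose it. Whether the posterior actually responds here is unknown, but the aim is an effect size, which is directly vulnerable.

The most valuable check is therefore to compare absolute posterior nucleolar volumes between domeless and luciferase discs, stained and imaged together with identical settings and with each disc as a replicate. If they agree closely, the ratio can stand. If they differ, or the comparison is too imprecise to tell, the ratio risks misstating the effect, and the main result should be anterior knockdown volume against anterior luciferase volume.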